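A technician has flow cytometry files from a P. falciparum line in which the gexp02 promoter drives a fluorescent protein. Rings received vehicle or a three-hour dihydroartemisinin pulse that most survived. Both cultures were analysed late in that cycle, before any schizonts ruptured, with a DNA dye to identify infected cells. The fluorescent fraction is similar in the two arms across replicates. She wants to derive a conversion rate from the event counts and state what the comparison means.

Suppose N parasites are counted and a fraction c have converted. Before rupture, multiplication has not changed N, so the reporter-positive count is approximately G = cN.

Had G come from Pfs16 staining, it might include an extra term, because dihydroartemisinin-treated rings can acquire that marker without developing sexually. Here G comes from gexp02, an independent early reporter suited to this measurement.

The usual estimate therefore applies: percentage conversion = 100 × G / N for each arm. She can report no detectable increase, limiting that conclusion to rings within the treated cycle.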